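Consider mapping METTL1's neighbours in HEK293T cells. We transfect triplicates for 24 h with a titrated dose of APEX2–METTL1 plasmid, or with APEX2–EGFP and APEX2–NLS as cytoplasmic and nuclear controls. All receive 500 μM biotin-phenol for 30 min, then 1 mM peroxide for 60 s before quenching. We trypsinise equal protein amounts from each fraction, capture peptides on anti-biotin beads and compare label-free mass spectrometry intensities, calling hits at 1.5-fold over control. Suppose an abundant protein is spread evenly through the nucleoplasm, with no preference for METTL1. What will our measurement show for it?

Let's start with what made APEX mapping work originally. In the mitochondrial matrix, a membrane confines the labelling, so being labelled means being inside. The nucleoplasm offers no such boundary around METTL1. Each radical travels only a short distance, but many enzyme molecules and their neighbours move around during our 60 seconds. An abundant, evenly spread protein with exposed tyrosines will therefore be biotinylated through chance encounters.

Now we draw the same protein in the controls. APEX2–NLS shares its compartment and has the same chance encounters, which supplies the reference we need. For a uniform target, labelling depends mainly on the total active enzyme in the nucleoplasm, however that enzyme is arranged. The cytoplasmic control should label it less, although any APEX2–EGFP entering the nucleus will narrow the gap. Enrichment over EGFP alone can thus simply mean that the protein is nuclear.

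Could unequal enzyme levels spoil the NLS comparison? Equal protein input does not equalise biotinylation, so we would get a false hit if the METTL1 fusion delivered about 1.5 times as much nucleoplasmic labelling. However, we are titrating the bait plasmid, and a small NLS construct is unlikely to express much less well. We can confirm the match from nuclear biotin signal, check by imaging that the control fills the nucleoplasm, and see whether the bulk of nucleoplasmic peptides centres on a ratio of one.

So we expect this protein to be readily detected, perhaps with high intensity, and probably to exceed 1.5-fold over APEX2–EGFP. Against APEX2–NLS at comparable activity, it should sit near one and fail the cutoff. Requiring nuclear candidates to pass that comparison will correctly classify it as a bystander.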